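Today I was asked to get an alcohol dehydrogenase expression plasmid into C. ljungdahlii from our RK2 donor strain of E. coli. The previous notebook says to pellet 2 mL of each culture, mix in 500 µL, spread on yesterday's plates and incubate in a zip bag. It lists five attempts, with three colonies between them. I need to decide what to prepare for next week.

My instinct is to repeat this with fresher plates, but that would preserve the likeliest fault. New agar, half a millilitre of suspension and a bag all keep the mating wet. I want the agar to soak up the liquid, which probably holds the partners against each other.

So the plates come first. On Monday I will pour rich, nonselective 1.5% agar, give it two days inverted and unsealed at 37 °C, and let it become anaerobic in the chamber.

Two millilitres is also far too little for an event of roughly one in a million. I will grow 40 mL of each partner, harvesting the recipient at OD600 0.2–0.3 and the donor at 0.2–0.5. After washing the donor anaerobically, I will combine the pellets in about 100 µL and spread them. They must dry fully, unbagged, over 12–20 anaerobic hours at 37 °C before I embed them in selective agarose.

I cannot predict the gain, since support for drying comes from one strain. Running equal portions on fresh plates will show me.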